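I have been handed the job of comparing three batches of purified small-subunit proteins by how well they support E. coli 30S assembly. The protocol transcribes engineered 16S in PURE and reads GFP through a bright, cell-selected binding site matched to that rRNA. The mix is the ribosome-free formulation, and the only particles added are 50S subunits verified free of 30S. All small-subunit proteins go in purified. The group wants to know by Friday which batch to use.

What could make GFP here besides the subunits I am building? The familiar worry arises when native 30S share the tube, usually because they have to synthesize a ribosomal protein. They can read a supposedly orthogonal Shine–Dalgarno site, at levels from undetectable to about a tenth of normal. Labs differ on this, so in that setting I would test the reporter against native ribosomes myself and consider complementing both the standard site and the anti-SD if it leaked.

But my mix starts without ribosomes and receives only clean 50S. Those cannot translate alone. Any working small subunit must have assembled in the reaction, so I can read fluorescence in the usual way. I will keep the bright pair, whose extra signal is useful with weak, unmodified subunits.

Here is what I will do.

1. I will prepare one master mix with 0.3 µM 50S, 20 nM 16S template and 2 nM reporter template, so that only the protein batch varies.

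2. I will split it and add each batch at 0.5 µM per protein, including bS1. I will equalize storage buffer across wells because salt and magnesium affect assembly.

3. Each batch gets triplicate wells and its routine blank without 16S template. That blank supplies the baseline and would reveal any unexpected activity.

4. I will record fluorescence for four hours at 37 °C on one plate at one gain.

5. I will subtract the blanks and compare endpoints, looking at the curves for differences in lag and slope.

6. I will repeat the plate on another day with fresh aliquots, to see whether the order holds.

The batch with consistently higher output gets my recommendation. If the differences lie within replicate scatter, I will report that the assay cannot separate them. The constructs are already in the freezer, so I can start today.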